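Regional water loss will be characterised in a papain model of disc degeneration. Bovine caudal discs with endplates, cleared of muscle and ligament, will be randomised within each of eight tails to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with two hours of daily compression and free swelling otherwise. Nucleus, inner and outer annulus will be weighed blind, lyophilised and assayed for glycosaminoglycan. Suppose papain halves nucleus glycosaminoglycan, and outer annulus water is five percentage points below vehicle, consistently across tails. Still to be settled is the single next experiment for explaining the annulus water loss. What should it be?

The choice of experiment depends on what the five-point gap represents. Variation between animals and weighing bias are unlikely sources, given randomisation within tails, blinding and a consistent result. Needle injury is shared by both arms. Loss of digested solids is also a poor explanation, since removing dry matter alone would raise the water fraction.

Papain could spread outwards and remove annulus glycosaminoglycan, reducing osmotic water retention. The planned regional assays will already speak to that, so enzyme tracing would be premature. Alternatively, a depleted nucleus could transfer compression to the annulus and squeeze water from it. That is plausible, although loading occupies only two hours a day, leaving twenty-two for recovery.

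Those twenty-two hours raise a more basic issue. Both explanations assume that the vehicle annulus stays at its native hydration. Yet an annulus stripped of surrounding tissue and left unloaded in medium can take up considerable water, and its outer region is directly exposed. The arms share a bath but need not swell equally, because vehicle discs retain their full osmotic pull while digested discs do not. A gain of several percentage points in the controls is credible over six days, and is as large as the effect being explained, although results on such swelling differ between laboratories. The papain annulus could therefore be as wet as fresh tissue, or wetter, while still falling five points below vehicle. Endpoint measurements of two cultured groups cannot distinguish dehydration from reduced swelling, and a mechanical study could end up pursuing a loss that never occurred.

Control swelling is likely, although its share of the gap is uncertain. The next experiment should therefore repeat the papain and vehicle comparison with a fresh, uncultured disc randomised from each tail, dissected identically, with regional water expressed per unit dry mass. Only a papain value below that day-zero baseline will be treated as annulus water loss.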